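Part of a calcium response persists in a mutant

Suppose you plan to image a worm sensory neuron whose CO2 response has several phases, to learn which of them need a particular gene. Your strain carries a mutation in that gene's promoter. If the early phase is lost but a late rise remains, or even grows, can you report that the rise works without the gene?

Such traces can arise when a promoter mutation leaves some gene function in the neuron. That is the likely explanation in C. elegans AFD, where the late CO2 rise grows in tax-2(p694) yet vanishes from null recordings. With another gene, take this as a reason to check.

The main fix is to image a true null beside the promoter mutant. Cross the same sensor into both, and give each wild-type controls at matching settings. Genotype dim animals as well as bright ones, because a sensor whose promoter depends on the gene will be faint in nulls.

Calculate (Rf − R0)/R0 separately for each phase, using the mean ratio just before it as R0 and during it as Rf. A whole-pulse average can cancel a dip against a rise.

If a faint null lacks a phase, record all three genotypes together, including wild type dimmed to the null's signal at the same exposure. Weak signal could be hiding the phase, so call it absent only when the dimmed wild type still shows it.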